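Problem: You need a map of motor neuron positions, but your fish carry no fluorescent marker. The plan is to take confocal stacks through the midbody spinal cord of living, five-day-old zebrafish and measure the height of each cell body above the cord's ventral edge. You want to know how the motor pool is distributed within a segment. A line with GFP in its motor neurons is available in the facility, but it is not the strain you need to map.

A map made by hurriedly cutting away muscle to get dye onto the nerves could show surgical damage as gaps in the motor pool. That delicate operation is unnecessary. In the midbody of zebrafish aged 4–6 days, an acetoxymethyl (AM) ester calcium dye labels most nearby motor neurons when only the skin has been removed.

Run the following steps on a few GFP larvae first.

1. Dissolve 50 µg of Rhod-2 AM in 20 µL of 1:4 Pluronic F-127:DMSO. Dilute this 0.25% stock 1:50, to 50 µg/mL.
2. Anesthetize the larva and peel the midbody skin from both sides, leaving the muscle whole.
3. Bathe the exposed muscle in dye for one hour.
4. Wash thoroughly in zebrafish Ringer's solution.
5. Collect stacks covering about three hemisegments and count cells with GFP, dye, or both. Expect dye in roughly 85% of GFP cells, and no GFP in about 5% of dyed cells.

If too few motor neurons load, fresh dye and more complete skin removal are worth trying. If too many other cells load, see whether gentler peeling and a longer wash help. Should labeling stay poor, turn to a genetically targeted indicator.

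Read the finished map as showing most of the pool. An isolated empty spot may hold an unlabeled motor neuron, and an occasional outlying cell may be of another type, so base conclusions on the distribution across fish. Rhod-2 is said to respond weakly to activity, but that does not matter for measuring positions, and it is the dye to which these percentages apply.

Once your check gives around 80–90% coverage with only about 5% unmarked cells, load the nontransgenic strain with Rhod-2 AM and map it through the intact muscle.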